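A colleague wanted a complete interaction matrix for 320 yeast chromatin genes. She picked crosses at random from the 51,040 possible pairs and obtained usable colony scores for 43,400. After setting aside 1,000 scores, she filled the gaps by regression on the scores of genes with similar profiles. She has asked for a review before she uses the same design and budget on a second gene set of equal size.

Each filled value comes from neighboring genes, which are identified by comparing scores over partners that both genes were crossed with. For N genes with a randomly measured fraction f, two genes have about Nf² such partners. When half or more of the map is missing, this overlap can become thin, probably making the choice of neighbors noisy. Crossing a random reference panel against every gene can then give better predictions.

Her coverage, however, is 85%. Any two genes share roughly 230 partners, so there is no shortage to repair. At 60% coverage or more, scattering is the preferred design, and a panel would only gather her gaps into one wholly unmeasured block.

She should keep her matrix and scatter the next screen in the same way. Experience with these designs differs among labs, so she should finish with the ordinary check of correlating predictions with her 1,000 reserved scores, making sure that those scores entered no distances, features or fitting. The plan can go ahead unchanged.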